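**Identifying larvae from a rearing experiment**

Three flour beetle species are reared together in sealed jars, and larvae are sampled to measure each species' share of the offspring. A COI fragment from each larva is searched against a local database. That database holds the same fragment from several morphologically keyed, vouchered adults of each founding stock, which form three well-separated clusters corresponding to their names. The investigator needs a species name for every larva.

Assign each larva the name of its best hit and proceed to the counts. Inspect the traces, trim primers and poor ends, confirm that the blanks are clean, and require the alignment to cover nearly the whole read. Accept matches that fall within the variation of one founding stock. Repeat any mixed or unexpectedly distant read. For each jar, divide the larvae assigned to each species by the total identified, and report failures separately.

Best hits become misleading when a reference bears the wrong name, especially if the true species has no correctly labelled sequence for the marker. Under those conditions, even complete identity with a published mitogenome can give a false identification. Unverified downloads therefore need their amplified region compared with independently identified specimens, along with a check for missing candidate species.

Here the references already come from keyed adults, cover the same fragment and group according to species. The sealed jars contain only the three stocks represented. Further auditing of references would add nothing useful, and the ordinary search answers the question.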